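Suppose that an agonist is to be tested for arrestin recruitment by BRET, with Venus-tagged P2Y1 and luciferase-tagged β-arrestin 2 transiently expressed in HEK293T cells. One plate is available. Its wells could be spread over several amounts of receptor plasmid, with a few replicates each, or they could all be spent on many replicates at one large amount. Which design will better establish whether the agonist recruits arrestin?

The usual choice is one large amount, on the reasoning that more receptor gives more signal. Its flaw is that an agonist response is a difference, and receptor expression also raises the value being subtracted. Spread the wells over several amounts.

To see why, let A be the BRET ratio with tagged arrestin alone, V the ratio with receptor and vehicle, and L the ratio with receptor and agonist. Then:

L − A = (V − A) + (L − V).

The first term on the right is the baseline, and the second is the response. Abundant P2Y1 recruits arrestin before ligand is added, so the signal is already in the first term and the second is undetectable. Extra replicates only measure that flat response more precisely. With less receptor, the baseline falls and a response appears, though it need not represent the agonist's full effect.

The design follows from these terms.

1. Receptor must be the only variable. Fix the arrestin plasmid and verify that donor luminescence stays constant.

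2. The useful level is not known beforehand, so cover a wide range: the usual receptor amount, 10-fold less and 100-fold less.

3. The baseline requires A, so include cells with tagged arrestin alone.

4. A reversible baseline will fall with an inverse agonist, giving a third reading, I. At each level, read vehicle, agonist and inverse agonist. For P2Y1, use 10 µM ADP and 10 µM MRS2179, and read at 15 minutes.

5. Calculate V − A, L − V and I − V for every level.

Masking is established when a large V − A comes with a negative I − V, and L − V turns positive with less plasmid. A low baseline with no response anywhere points instead to no recruitment, or to recruitment the assay cannot detect.

Keep the usual amount if it already responds well. Otherwise, measure agonists where L − V is most clearly and reproducibly positive, and measure inverse agonists at the high level.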